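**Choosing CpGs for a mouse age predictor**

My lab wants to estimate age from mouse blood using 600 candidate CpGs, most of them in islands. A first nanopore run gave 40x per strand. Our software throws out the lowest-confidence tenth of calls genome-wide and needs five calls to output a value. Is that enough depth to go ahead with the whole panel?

Depth alone can't tell you. Some CpGs, apparently mostly unmethylated ones, give low-confidence calls in nearly every read, so more reads may not save them. Losing around 10% of island sites is plausible, although that is only a loose guide for mice.

Keep the genome-wide cutoff and count the candidates that had five or more calls before filtering but fewer afterward. Do this separately for island and non-island candidates, dividing by each group's total. List those that started below five separately. If important markers disappear, test another caller before finalizing the panel.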